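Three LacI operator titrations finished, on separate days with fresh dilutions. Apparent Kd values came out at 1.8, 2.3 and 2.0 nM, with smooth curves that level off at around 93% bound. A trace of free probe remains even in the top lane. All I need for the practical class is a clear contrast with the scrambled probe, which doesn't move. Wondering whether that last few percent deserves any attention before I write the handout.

No, that last few percent needs no attention. A plateau around 93% is normal, usually because a little probe is unannealed or damaged, or some complex dissociates in the gel. Three independent values this close, with an unshifted scrambled control, are ample for a class.

For the handout:

- Quote an apparent Kd of about 2 nM under your conditions.
- Tell students to expect a faint free band even in the top lane, and include one of your gels.
- If they fit curves, have them leave the maximum free, since forcing it to 100% inflates the Kd.

For a simple contrast, run both probes with and without LacI at a concentration from your plateau, probably 20 to 50 nM, using the same protein batch and buffer.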